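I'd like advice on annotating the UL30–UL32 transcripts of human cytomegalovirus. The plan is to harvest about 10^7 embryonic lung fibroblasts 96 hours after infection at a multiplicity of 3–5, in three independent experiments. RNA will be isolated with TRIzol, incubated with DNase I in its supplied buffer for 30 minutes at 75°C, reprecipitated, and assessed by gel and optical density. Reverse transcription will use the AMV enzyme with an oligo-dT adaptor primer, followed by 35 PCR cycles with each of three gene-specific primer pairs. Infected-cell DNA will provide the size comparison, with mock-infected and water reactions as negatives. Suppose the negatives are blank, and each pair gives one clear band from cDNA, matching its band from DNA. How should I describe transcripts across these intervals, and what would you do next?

Let's start with what this comparison relies on. Reading transcript structure from RT-PCR works comfortably for cellular genes, where there are about two DNA copies per cell and introns usually distinguish the DNA product from the cDNA product. We have neither advantage. At 96 hours, each infected cell may hold roughly thousands of viral genomes, and an unspliced cDNA gives exactly the same band as DNA.

So we depend on removing that DNA. TRIzol leaves some behind, and our DNase step is at 75°C, a temperature used to inactivate DNase I. The enzyme will die within minutes, with little digestion, and heating in its magnesium-containing buffer will also fragment the RNA. How much carryover would matter? If we start with roughly 10^10 genomes, even 0.1% leaves 10^7, and a small aliquot is ample for 35 cycles.

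Would our checks notice? Gel and optical density would miss that trace, and mock and water reactions contain no viral DNA, so they stay blank either way. Oligo-dT priming doesn't protect us, because the PCR primers amplify DNA directly. All three experiments would reproduce the same artefact.

We therefore can't describe these transcripts as unspliced, or even claim that the intervals are transcribed, from these bands. Unspliced RNA may well be there, but viral DNA alone would probably give this result. Next, we should prepare fresh RNA, digest at 37°C, remove the enzyme, check RNA integrity, and run a reaction without reverse transcriptase for every sample and primer pair. If those are blank and the cDNA bands persist, we can sequence them and report RNA with no detected splicing between the primers. Because cytomegalovirus transcripts overlap and arise from both strands, we would then use strand-specific Northern blots with 5′ and 3′ RACE, or long-read RNA sequencing, to assign orientation and ends.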